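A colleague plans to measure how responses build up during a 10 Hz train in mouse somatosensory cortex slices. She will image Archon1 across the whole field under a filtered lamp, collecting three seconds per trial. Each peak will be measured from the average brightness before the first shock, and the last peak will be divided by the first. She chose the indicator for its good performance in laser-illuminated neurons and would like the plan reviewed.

The fixed baseline could make summation look like depression. Whatever its stability under lasers, Archon1's signal drops around 4–5% in three seconds in at least one comparable slice setup, enough to swamp late peaks. She should repeat the acquisition twice without shocks, keeping the same field, length and lamp setting. Subtracting one repeat from the train corrects the trace, and subtracting it from the other repeat estimates the remaining error. Approve the plan with that addition, and require electrical confirmation of any buildup that is not well above this error.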